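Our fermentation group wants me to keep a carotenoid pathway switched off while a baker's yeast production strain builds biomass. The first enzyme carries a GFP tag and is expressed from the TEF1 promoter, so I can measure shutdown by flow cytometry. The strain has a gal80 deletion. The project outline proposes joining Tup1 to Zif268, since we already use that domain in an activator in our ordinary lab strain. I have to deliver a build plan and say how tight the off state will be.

The choice that matters most is the DNA-binding domain, and I am going to use TetR. Zif268 joined directly to Tup1 can all but stop colony growth, even from a moderate promoter on a centromeric plasmid. That would defeat a switch meant to help us build biomass.

I can see why our activator might give no warning. Chance matches number about 2G/4^L, where G is genome size and L is site length. Twelve million bases and a nine-base site give me roughly 90. Activating a few neighbouring genes may do little harm, whereas silencing a single essential one could halt the cell. TetR's operator spans 19 bases, and its corepressor fusions permit normal colonies.

First, I will join TetR, a linker bearing an SV40 nuclear localisation signal, and Tup1, in that order. Second, I will drive the fusion from the HAC1 promoter, which should be ample. Third, I will put four tet operators into the enzyme's TEF1 promoter and measure it without repressor, since the insertions may shift my baseline.

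Fourth, if the group still wants Zif268, I will make it only in parallel and schedule nothing until it grows. I cannot count on weaker or inducible expression to save it. Fifth, I will test in the production strain itself, because a gal80 deletion can change how well a synthetic regulator is tolerated.

Sixth, I will examine single-cell distributions. I hope for roughly hundredfold repression, with perhaps one cell in ten or fewer remaining brighter, possibly from plasmid loss. Those cells could still make pigment, so I will report them separately. I will also verify that 50 µM tetracycline restores expression across the population.

The off-target explanation is an inference, and the growth evidence is sparse and qualitative. Comparing growth with an empty-vector transformant will tell me how our own strain copes.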